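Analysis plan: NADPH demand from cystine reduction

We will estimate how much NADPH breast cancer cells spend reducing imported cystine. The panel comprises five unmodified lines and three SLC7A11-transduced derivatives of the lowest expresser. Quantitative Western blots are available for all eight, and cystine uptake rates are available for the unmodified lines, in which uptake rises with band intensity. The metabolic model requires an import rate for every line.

Reading the missing rates off the unmodified lines' curve would probably overstate import, and therefore NADPH demand, in all three derivatives. Transduced SLC7A11 tends to carry less cystine per unit of blot signal, including at moderate expression. Competition with other transporters for SLC3A2 may keep some of it off the surface.

We will therefore assay [14C]cystine uptake in all eight lines together, without stress, within the linear time range and with erastin controls. Background-corrected counts will be converted to rates per cell using specific activity and incubation time. Only measured rates will inform the model, with the assay's cystine concentration recorded.

Derivatives will be paired with natural lines by fold uptake, defined as their rate divided by the parental rate. We expect the engineered member of each pair to have the stronger band and will not exclude it for that reason.

Uptake per unit of total protein will be plotted against normalised band intensity separately for each group. Because prior evidence covers only a few tagged lines, no preset discount will be applied.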